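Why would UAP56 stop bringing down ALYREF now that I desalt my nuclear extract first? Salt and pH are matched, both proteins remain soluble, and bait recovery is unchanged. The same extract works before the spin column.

You have most likely removed the ATP. UAP56 binding to ALYREF is promoted by ATP, and a desalting column strips out nucleotides and free magnesium while leaving both proteins soluble and the bait perfectly able to bind your antibody.

Add 1 mM ATP and 2 to 3 mM MgCl2 back to the desalted extract, incubate for 15 to 20 minutes at 30 °C, then do the IP with both in the washes. Use a neutralised ATP stock. Extracts consume ATP, so ATPγS or AMP-PNP may hold the complex better over a long incubation.

To confirm it, split one desalted extract into no addition, magnesium alone, magnesium plus ATP and magnesium plus analogue, with untreated extract alongside. Rescue by nucleotide but not by magnesium alone gives you the answer.

If nothing rescues it, check whether the column buffer omits something else, such as glycerol, detergent or reductant, and add RNase inhibitor in case the extra handling is degrading RNA that stabilises the complex. Failing that, skip desalting or exchange the buffer after capture, with nucleotide present.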